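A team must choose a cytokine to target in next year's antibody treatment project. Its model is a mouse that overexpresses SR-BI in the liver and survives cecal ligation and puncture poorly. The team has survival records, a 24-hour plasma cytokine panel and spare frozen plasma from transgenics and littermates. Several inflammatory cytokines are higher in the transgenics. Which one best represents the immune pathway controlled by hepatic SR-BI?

Most people would rank the cytokines by fold change and block the leader. That assumes the differences arise directly in the immune response.

However, a cytokine level reflects both stimulation and restraint, and corticosterone supplies much of the restraint. Mice make it from adrenal cholesterol delivered by HDL. Liver SR-BI overexpression can nearly exhaust that reserve in healthy animals, with hardly any transgene expression in the gland. One hormone deficit could thus elevate many cytokines and increase deaths.

It follows that target selection must wait for three checks:

1. Compare corticosterone between genotypes in the spare plasma, and stain resting adrenals with Oil Red O.
2. Repeat survival and cytokine measurements, giving each genotype either vehicle or methylprednisolone plus fludrocortisone.
3. Subtract vehicle survival from steroid survival within each genotype. A smaller gap between genotypes could merely reflect harm to littermates.

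If transgenics have both deficits and benefit from treatment, prioritize cytokine differences that persist under replacement. Benefit alone is ambiguous, since steroids are anti-inflammatory. With adequate corticosterone and no benefit, pursue other mechanisms. Evidence across lines is sparse, so test yours.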